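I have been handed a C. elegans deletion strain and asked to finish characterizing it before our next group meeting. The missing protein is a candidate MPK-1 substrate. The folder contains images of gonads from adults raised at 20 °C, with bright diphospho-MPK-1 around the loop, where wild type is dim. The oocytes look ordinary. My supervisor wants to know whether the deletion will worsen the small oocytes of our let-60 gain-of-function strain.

My first impulse is to say yes, but rskn-1 mutants look just like this, and they suppress activated Ras and enhance weak mpk-1. Ras-driven small oocytes are attributed to precocious activation in early pachytene, so a bright loop is insufficient. A substrate could also both carry the signal and feed back on it, in which case losing it would raise phosphorylation while lowering output. That mechanism is unproven for RSKN-1, but I should take suppression seriously.

First I need to locate the change. I will prelabel mutant and wild-type gonads with different marker antibodies, pool them for diphospho-MPK-1 staining, and image one slide with exposure set on wild type. Early pachytene, midpachytene, the loop and proximal oocytes each get a score, which I will compare with oocyte size. Size alone cannot settle it either, since ooc-5 mutants have small oocytes with normal staining.

The crosses matter most, so I will start them today. I need the deletion in both activated let-60 and weak mpk-1 backgrounds. If it relieves the small oocytes of the first and worsens the large oocytes of the second, the gene promotes this output. The opposite pattern would make it an inhibitor. I will compare wild type, singles and doubles at both 20 and 25 °C, because even a null phenotype can depend on temperature.

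As a check, I will stain for phosphorylated HTP-1, an MPK-1 substrate, and look for pachytene nuclei persisting beyond the loop, which would fit reduced signaling.

I considered using lip-1 as a control for high signaling, but labs disagree about its direction, even with zh15. It would need its own regional staining and output tests.

At the meeting I will say that enhancement does not follow from these images. I cannot predict an effect size, because the rskn-1 precedent rests on one deletion and largely qualitative imaging.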